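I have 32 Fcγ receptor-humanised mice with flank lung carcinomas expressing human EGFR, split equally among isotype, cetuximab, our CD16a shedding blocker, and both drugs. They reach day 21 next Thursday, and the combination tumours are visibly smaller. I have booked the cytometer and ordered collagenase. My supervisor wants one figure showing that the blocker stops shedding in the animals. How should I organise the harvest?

Most people would digest the tumours and look for brighter CD16a on infiltrating NK cells. However, those cells and tumour macrophages can stain lower under an effective combination, probably because synthesis and internalisation also change there. Build your figure around blood NK cells.

Collect anticoagulated blood from every mouse before dissecting. Lyse the red cells and stain promptly in the cold, using an anti-human CD16 clone shown not to compete with your blocker. Gate live CD45⁺CD3⁻NK1.1⁺ singlets, exclude myeloid cells, and keep CD16 out of the NK definition. Set the threshold with a fluorescence-minus-one tube, then plot 100 × CD16a⁺ NK cells / all NK cells for each animal.

Make two comparisons in order. Cetuximab must first fall below isotype, since rescue requires a loss. The combination should then exceed cetuximab. Blood monocytes are a poor substitute because they may lose nothing.

This pattern has been characterised in only one model, so your controls matter. If they are ambiguous, test whether the blocker preserves surface CD16a and reduces soluble CD16a after PMA stimulation.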